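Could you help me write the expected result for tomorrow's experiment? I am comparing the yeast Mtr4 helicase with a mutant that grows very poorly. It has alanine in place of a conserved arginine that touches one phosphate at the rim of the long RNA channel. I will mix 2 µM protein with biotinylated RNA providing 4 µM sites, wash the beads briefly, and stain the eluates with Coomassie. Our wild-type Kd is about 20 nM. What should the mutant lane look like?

A pulldown band is the protein that bound during incubation and then stayed through the washes. Your mutant keeps nearly all its channel contacts for both stages, so predict a band similar to wild type or slightly weaker. Conservation and poor growth tempt one to predict a faint band, but could reflect another job, such as binding a partner.

The fraction bound is f = [S − sqrt(S² − 4PR)] / (2P), where P is total protein, R is total sites and S = P + R + Kd. Your wild type should be 99% bound, and a mutant with tenfold weaker affinity still 92%.

Without rebinding, washing for time t leaves exp(−koff × t). If the wild-type dissociation rate koff is low, doubling it hardly matters. A faint band needs a much larger increase, which one rim contact gives you little reason to expect.

Evidence for this expectation is thin and varies between labs, so check it. Normalize the bands to input, then titrate both proteins against trace RNA in a gel shift.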